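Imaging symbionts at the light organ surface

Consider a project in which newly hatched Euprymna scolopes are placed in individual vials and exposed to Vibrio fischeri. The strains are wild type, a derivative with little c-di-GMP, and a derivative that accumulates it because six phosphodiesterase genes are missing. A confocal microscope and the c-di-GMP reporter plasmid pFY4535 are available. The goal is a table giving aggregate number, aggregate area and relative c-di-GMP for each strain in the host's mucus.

The appearance of an aggregate depends on the label its cells carry as well as on their genotype. In squid, the high-c-di-GMP strain makes larger aggregates than the low strain when marked with constitutive GFP, yet it forms only small, diffuse groups when carrying pFY4535. A table filled entirely from reporter images would therefore misrepresent a capable aggregator. The cause is unsettled, with heavy reporter expression and plasmid loss among the possibilities, but an independent label serves as a reference in any case.

1. Prepare all three strains with only constitutive GFP, on pVSV102. Also prepare wild type and the low strain with pFY4535, which can tell these two apart in squid.
2. Assign separate hatchlings to each preparation and give them equal doses. Allow enough animals to show the ordinary spread in aggregate area, number and compactness.
3. Image at 3 hours, holding acquisition settings constant within each label.
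4. In the GFP animals, count the aggregates and measure their areas. Keep animals without aggregates in the data as zeros. These measurements fill the two morphology columns.
5. Compare each reporter strain with its own GFP version, and carry it forward if area, number and compactness agree. Should they disagree, use a third label, such as constitutive mCherry, to find the odd one out, and drop the host reading if it is the reporter version.
6. For the accepted strains, trace aggregates in the constitutive AmCyan channel. Measure both colors within the tracing, subtract each color's background, and divide TurboRFP by AmCyan. Summarize these relative values by animal.
7. Complete the c-di-GMP column with those ratios. In the high strain's row, give the GFP counts and areas and mark c-di-GMP as not reported, since its diffuse groups may not represent normal aggregates.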